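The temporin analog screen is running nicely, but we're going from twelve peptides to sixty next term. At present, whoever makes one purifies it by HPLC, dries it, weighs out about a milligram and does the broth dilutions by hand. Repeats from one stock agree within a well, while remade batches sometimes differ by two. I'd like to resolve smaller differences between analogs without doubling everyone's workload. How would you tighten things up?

I'd fix stock concentrations first. Weighing a milligram is imprecise, and counterion and water content vary between batches.

Quantify each dissolved stock by A280 if it contains Trp or Tyr. Otherwise, use the 214 nm area from your purity run, with calculated extinction coefficients and one standard calibrated by amino acid analysis. Standardise on at least 95% purity, one salt form and DMSO stocks, since temporins can aggregate. Try this first on two batches that disagreed, and compare impurities and amidation if they still differ.

For finer resolution, run two twofold series offset by 1.4-fold, using a multichannel and polypropylene plates. Fix the inoculum at 5 × 10⁵ CFU/mL and report MICs relative to the parent peptide on each plate. Screen everything once, reserving three-day repeats and independent batches for close contenders.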